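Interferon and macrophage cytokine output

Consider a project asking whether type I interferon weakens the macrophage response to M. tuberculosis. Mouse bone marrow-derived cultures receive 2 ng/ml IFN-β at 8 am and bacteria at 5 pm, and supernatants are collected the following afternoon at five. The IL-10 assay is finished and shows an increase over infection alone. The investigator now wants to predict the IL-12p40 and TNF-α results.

Begin by counting the hours between cytokine and infection. Here there are nine, within the 8–12 h window in which IFN-β is expected to increase IL-12p40 and, more modestly, TNF-α. At intervals of 0–2 h, the same dose decreases both. Reasoning from the inhibitory action of IL-10 fails because IL-10 goes up in either case. One unproven explanation is that early interferon readies the cells to respond before they sense bacteria.

To test the prediction, set up intervals of 12, 9, 4, 2 and 0 h that end in a common infection, with uniform washing and a single harvest. Plot the ratio of treated to matched untreated infected concentration against interval. A reversal appears as a p40 curve that starts below one and finishes above it. Locate the crossing from independent repeats, as the evidence is sparse and confined to cultured mouse macrophages under narrow conditions.

This curve does not predict what happens without the interferon receptor. In the absence of added IFN-γ, receptor-deficient cells make less p40 and TNF-α, and they require their own comparison with wild-type cells.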